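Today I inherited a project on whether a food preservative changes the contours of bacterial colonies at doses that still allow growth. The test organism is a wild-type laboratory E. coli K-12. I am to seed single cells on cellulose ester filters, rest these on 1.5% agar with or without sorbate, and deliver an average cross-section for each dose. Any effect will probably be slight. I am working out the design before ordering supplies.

The shape of a colony on a filter records where its cells moved as well as how they grew. Stiff agar cannot be relied on to restrain them, because they are on the other side of the membrane, perhaps in a little surface liquid. If our strain swims, I risk crooked, inconsistent cross-sections that conceal a mild sorbate effect.

So my first job is to knock out *fliC*, which encodes flagellin. That one strain will go on every plate, including the untreated controls. I see no reason to remove *fimA* or *flu* as well. They switch on and off, but colonies are reproducible with them present, and losing them might change the contours.

I am extrapolating from images on PVDF and glucose minimal medium, so I need my own check on cellulose ester. I will view both strains after a day, with and without sorbate, and require circular footprints and matching cross-sections before averaging. My report will state that effects on swimming or flagella-dependent structure fall outside this assay.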